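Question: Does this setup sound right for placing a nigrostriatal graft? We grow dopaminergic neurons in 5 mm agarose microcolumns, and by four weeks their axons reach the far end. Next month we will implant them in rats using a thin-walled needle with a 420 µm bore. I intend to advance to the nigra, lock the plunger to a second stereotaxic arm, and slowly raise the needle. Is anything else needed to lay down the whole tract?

Best answer: Yes, cover the tip. Even that bore can admit brain during descent, compacting the graft before your locked plunger helps.

Heat-seal snug polyurethane tubing, trim the seal to 0.5 mm, and slit it three times parallel to the tubing. Slide this sterile sheath over the loaded needle. At depth, secure the needle, tear the seal by lifting the sheath with forceps, and retract both over the motionless plunger.

Support is limited to qualitative rat observations, so rehearse in gel and inspect a few grafts straight after delivery.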